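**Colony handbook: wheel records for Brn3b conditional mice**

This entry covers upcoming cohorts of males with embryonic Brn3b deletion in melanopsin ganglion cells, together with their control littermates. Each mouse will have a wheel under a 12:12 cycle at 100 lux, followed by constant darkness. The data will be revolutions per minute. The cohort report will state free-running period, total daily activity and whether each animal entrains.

The report asks only for period, total activity and the presence of entrainment, so simple scoring is sufficient. Finer analysis matters when the question concerns entrainment quality or cell shape, because this deletion weakens entrainment and shrinks even "Brn3b-negative" M1 cells.

1. Mark a mouse as entrained if its activity stays locked to the 24-hour cycle, since an unentrained rhythm drifts.
2. Average revolutions over complete days, because partial days bias totals.
3. Estimate period in darkness, where lighting cannot impose it.
4. Enter those three results by genotype and file the report.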